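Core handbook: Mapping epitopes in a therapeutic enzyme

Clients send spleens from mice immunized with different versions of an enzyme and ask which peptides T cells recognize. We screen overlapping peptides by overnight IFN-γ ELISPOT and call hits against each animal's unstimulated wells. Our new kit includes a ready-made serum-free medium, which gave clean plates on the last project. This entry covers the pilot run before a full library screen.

1. Qualify the medium with every immunization group. A proprietary formulation can stimulate cells primed by one immunogen alone, so earlier clean plates offer no guarantee. Subtracting that background can hide epitopes when the same cells respond to both stimuli.
2. Make a protein-free comparator from RPMI, 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin. It supports splenocyte assays lasting up to 24 hours.
3. Suspend half of each pilot sample in each medium, so that every mouse is its own control. Freeze spare cells for retesting.
4. Test 400,000 cells per well against no peptide, irrelevant peptide and enzyme peptides, starting at 20 µg/mL. Enzyme-peptide spots minus no-peptide spots measures recognition.
5. Screen all groups in RPMI if it removes background while retaining recognition, since that pattern implicates the medium. If both fall, examine viability and a positive control. Background in both media leaves activation in vivo possible.
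6. Repeat this pilot for new immunogens, because the evidence is narrow and no general correction factor exists.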